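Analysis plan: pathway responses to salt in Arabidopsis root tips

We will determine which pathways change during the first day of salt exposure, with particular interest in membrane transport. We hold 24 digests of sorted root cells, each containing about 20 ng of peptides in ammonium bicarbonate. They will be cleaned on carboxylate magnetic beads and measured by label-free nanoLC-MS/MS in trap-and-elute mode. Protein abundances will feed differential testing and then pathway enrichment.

Enrichment depends on which peptides survive preparation. Plain bead clean-up (SP2) loses material, and missing hydrophobic peptides could obscure transporters. We will therefore add polyethylene glycol (PEG) beforehand, which can lift identifications and signal above those of unprocessed digest.

SDS is excluded as a carrier because tolerance shrinks with input. Although 5% is removable at 250 ng, 1% forfeits roughly three quarters of identifications at 10 ng.

1. Each 14.25 µL digest will receive 0.75 µL of 2% aqueous PEG (equal parts 200, 400, 600, 3000, 4000 and 8000), giving 0.1%.
2. Peptides will be bound with 6 µL beads (50 µg/µL) and 399 µL acetonitrile, washed twice with 500 µL acetonitrile and eluted twice with 54 µL of 2% acetonitrile.
3. Eluates will be centrifuged, concentrated and acidified, with 0.001% PEG 20,000 in the vial.

Because the best dose is uncertain, a triplicate pilot will first compare 0, 0.01 and 0.1% with unprocessed clean digest. We will adopt the lowest fully effective dose and inspect log2 intensity ratios for late-gradient losses before testing pathways.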